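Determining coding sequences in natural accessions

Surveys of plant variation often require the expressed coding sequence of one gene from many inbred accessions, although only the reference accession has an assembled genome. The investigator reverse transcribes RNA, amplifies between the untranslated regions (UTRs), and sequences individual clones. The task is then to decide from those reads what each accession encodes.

Taking the commonest clone is unreliable because the primer can determine the winner. Even a homozygous plant may splice duplicated first exons onto shared downstream exons, and the resulting transcripts can amplify very unequally if their 5′ UTRs differ. Neither a strong band nor reproducibility excludes this.

The essential precaution is to give every accession at least two forward primers from the beginning. After inspecting the reference for extra exons, including far upstream, choose non-overlapping 5′ UTR sites near to and distant from the start codon. Run each against a common 3′ UTR primer, keeping reactions and tissues apart. Clone products of all sizes and read about a dozen clones from each reaction, classifying them by UTR and coding sequence jointly.

A single sequence is acceptable when both reactions support it and no alternative recurs beyond splice variants. Any other outcome calls for sequencing the locus and its upstream DNA, so that each form can be assigned to a copy or allele and reported. Evidence for primer-dependent reversals of this kind is limited, and agreement cannot exclude a copy that both primers miss.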